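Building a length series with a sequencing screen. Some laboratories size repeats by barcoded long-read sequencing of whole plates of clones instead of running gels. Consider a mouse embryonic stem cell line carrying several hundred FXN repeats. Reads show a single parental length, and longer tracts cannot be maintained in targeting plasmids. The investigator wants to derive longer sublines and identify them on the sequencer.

A better readout cannot find expansions that were never made. Nicking, although effective at C9orf72, may generate none at FXN. The investigator should instead deliver wild-type Cas9 ribonucleoprotein to make one double-strand break about 15 bp from the repeat, then sequence 200–300 clones alongside untreated subclones. Cutting usually leaves this tract's length intact, and roughly one clone in thirty gains on the order of 100–200 copies. That estimate is tentative, and findings vary among laboratories, so readers should test it on an initial plate of their own cells.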